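A piece of the protein Alix holds its partner, Gag, in two places. Break one hold by mutation, and the pair still come out of a cell extract together. The mutation appears to have spared their interaction until someone tests the two holds separately.

Something similar happens to annexin A2, a cell-surface protein that two enzymes trim to nearly the same length. Inhibit either, and trimmed protein still appears, as though that enzyme did nothing. Each test reports that something happened, while staying silent about what did it.

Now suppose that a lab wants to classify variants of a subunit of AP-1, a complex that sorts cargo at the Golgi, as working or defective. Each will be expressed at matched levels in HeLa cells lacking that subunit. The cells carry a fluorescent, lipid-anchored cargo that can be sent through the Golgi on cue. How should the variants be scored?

Timing the cargo's departure is tempting, but departure too has a second cause. Without AP-1, apparently unsorted tubules drain the Golgi along microtubules, covering the loss like the surviving hold or the uninhibited enzyme. Even a dead variant could be scored as healthy.

The lab should time exit both with and without nocodazole, which dismantles microtubules, at 10 µM from four hours before release. Cells given the normal subunit and cells given none set the scale, and should differ by nearly twofold in the drug. Before clearing any variant, it should also inspect untreated cells for tubules that mix normally separate cargoes.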